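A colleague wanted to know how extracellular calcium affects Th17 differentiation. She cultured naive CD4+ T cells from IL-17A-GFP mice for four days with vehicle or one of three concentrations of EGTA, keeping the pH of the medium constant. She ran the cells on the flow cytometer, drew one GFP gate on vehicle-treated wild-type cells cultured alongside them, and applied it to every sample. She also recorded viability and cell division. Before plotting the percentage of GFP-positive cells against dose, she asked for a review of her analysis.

Her single gate is appropriate, and she can go ahead with the plot.

A gate drawn on vehicle controls becomes misleading when the treatment itself fluoresces. The NAADP antagonist trans-Ned 19, which is used in similar calcium experiments, can add signal to the GFP channel even with the UV laser off. Negative cells then cross the gate in growing numbers as the dose rises, and each dose needs its own gate, set on GFP-negative cells given that concentration. Her treatment, however, was EGTA. This chelator does not fluoresce under the cytometer's lasers, so it contributes no green light at any dose.

The ordinary analysis runs as follows.

1. Select live, single CD4+ cells in the same way for all samples, because dead cells and doublets can look spuriously bright.
2. Confirm that the files share the same detector settings and compensation, so that one cutoff means the same thing in each.
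3. Place the GFP cutoff on the vehicle-treated wild-type cells by a stated rule, such as the 99.5th percentile. These cells were cultured alongside the reporters, so they account for the autofluorescence of activated T cells.
4. Apply that cutoff to every reporter sample.
5. Plot the positive percentage against EGTA concentration, showing each biological replicate.
6. Present viability and division beside the reporter values. T cells need calcium to activate and proliferate, so a change in IL-17A at a dose that stops division has a different meaning from a change in a normally growing culture.

She has already done the gating and collected everything needed for the last two steps. There is no compound fluorescence to correct, and she does not need to repeat the experiment with a wild-type culture at each concentration.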